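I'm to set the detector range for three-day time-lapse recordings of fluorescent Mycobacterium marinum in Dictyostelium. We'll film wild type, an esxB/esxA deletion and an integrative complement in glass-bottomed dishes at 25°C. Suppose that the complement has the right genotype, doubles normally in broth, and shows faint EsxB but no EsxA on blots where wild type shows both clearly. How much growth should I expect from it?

I'm tempted to scale an outcome to the quantity of something that it depends on. But dependence needn't be proportional. Once a small requirement is met, the remainder can disappear with little consequence. Sea urchin skeleton genes depend on β-catenin, for example, yet they come on even if the embryo is allowed just twenty minutes of making it after fertilization.

Here the requirement is for EsxA and EsxB. They're coexpressed, so faint EsxB hints that some EsxA is being made too. If I forecast a mutant-like curve and turn up the gain accordingly, I could underestimate growth by almost the whole distance to wild type, and overexpose the final frames.

My provisional expectation should be near-wild-type growth. That comes from this particular system, where a complement with undetectable EsxA can rescue about fully, probably because very little protein is enough. Nobody knows the minimum, so I'll still have to measure it. I'll set one range that accommodates wild type at 72 hours, start all three strains at similar loads, and compare their fold increases over at least three independent infections before calling the complement rescued or defective.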